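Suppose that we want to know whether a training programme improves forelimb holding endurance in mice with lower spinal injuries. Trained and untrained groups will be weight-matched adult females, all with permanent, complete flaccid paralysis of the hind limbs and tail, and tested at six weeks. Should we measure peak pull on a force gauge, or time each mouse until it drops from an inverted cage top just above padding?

A timed hang reports only an outcome, and outcomes mislead when another source of support can take over. A protein can similarly keep its affinity for DNA after losing a contact, probably by settling into a different fit. Weak mice can achieve normal cage-top times, probably by resting on hooked hind paws and a wrapped tail.

Those tactics require working hind limbs or a working tail, and these animals have neither. Their forelimbs must carry the load.

Choose the cage top, since it measures sustained holding and the gauge measures a brief peak. Let both forepaws grasp, invert gently, and compare times to fall between groups.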